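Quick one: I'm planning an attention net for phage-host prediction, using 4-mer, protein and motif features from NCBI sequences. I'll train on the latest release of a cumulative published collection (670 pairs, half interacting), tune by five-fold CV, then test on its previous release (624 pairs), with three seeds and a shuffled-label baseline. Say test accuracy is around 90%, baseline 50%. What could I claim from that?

The word that stops me is "cumulative". If the latest release was built by adding to the previous one, your 624 test pairs are already among your 670 training pairs, apart from any removed or corrected. That would make about 93% of the training set identical to the test set, with only 46 pairs added.

A handful of shared pairs would barely move the score, but here essentially the whole test has been seen, labels included. An attention net with rich sequence features can readily memorise a few hundred pairs, so it could reach 90% with no ability to predict new interactions. Three seeds just repeat the same leak. Shuffling destroys the correct labels that would be memorised, so that baseline lands near 50% whether the real model generalises or not.

You could therefore claim only that the model fits its training data. Your cross-validation score is more informative, though tuning on it and having related phages across folds will make it optimistic.

Match the releases by accession and sequence to confirm the overlap. Training and tuning afresh on the old release and testing on the additions gives a quick check, but 46 pairs leave roughly ten percentage points of uncertainty either way. For the main result, use nested cross-validation grouped by phage sequence cluster, also holding out hosts if you want to claim new-host prediction, and compare against a nearest-neighbour baseline.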